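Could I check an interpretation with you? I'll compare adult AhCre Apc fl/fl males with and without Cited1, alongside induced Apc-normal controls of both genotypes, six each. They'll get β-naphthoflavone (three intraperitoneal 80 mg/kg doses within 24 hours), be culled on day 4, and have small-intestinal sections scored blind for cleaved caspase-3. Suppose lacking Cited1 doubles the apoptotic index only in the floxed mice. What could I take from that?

My first thought is whether you'd really be scoring Apc-deficient cells, since patchy recombination would mix them with normal ones. For that to create a doubling, though, one genotype would need at least about twice the recombined fraction of the other. Three 80 mg/kg doses is the regimen that gives near-complete AhCre recombination in small-intestinal crypts, and day 4 leaves little time for escaping cells to repopulate them. Both floxed groups also share the driver, alleles and dosing. A few unrecombined cells would only dilute the difference slightly, so that doesn't trouble me.

Then I look at what the controls tell you. They receive the same inducer, and lacking Cited1 doesn't raise their apoptosis, which argues against a general survival defect or a sensitivity to β-naphthoflavone. An index allows for the larger number of cells in Apc-deficient crypts, and the scoring is blind. With six mice per group, I'd treat each mouse as one observation and test the interaction between Apc and Cited1 status directly.

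Provided the doubling stands clear of the variation between mice, you can conclude that Cited1 restrains apoptosis in the small-intestinal epithelium after acute Apc loss, while having no detectable effect on its baseline level. The mechanism and the consequences for tumours are separate questions, but your result would be a real genetic interaction, with Apc-deficient tissue depending more on Cited1 for cell survival.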